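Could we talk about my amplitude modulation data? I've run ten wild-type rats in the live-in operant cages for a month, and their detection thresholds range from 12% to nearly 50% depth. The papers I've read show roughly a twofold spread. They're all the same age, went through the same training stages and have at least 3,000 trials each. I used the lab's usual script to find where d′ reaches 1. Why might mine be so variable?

I'd first suspect differences in how consistently the rats work. Live-in cages collect trials when animals are sated, sleepy or just passing, and if the script pools everything, those trials lower d′ and inflate the threshold. Published values often come from short sessions with restricted, highly motivated animals, sometimes with poor learners excluded.

The quickest test is to plot all ten psychometric functions, with hits and false alarms shown separately. Poor performance even at full depth points to task behaviour, whereas a curve shifted sideways with a clean ceiling suggests a sensory difference. I'd consider these causes, in order:

- The poor rats may drift in and out of the task. Take blocks of about 50 trials, keep those with, say, at least 80% hits on the easiest depth and under 30% false alarms, and refit. Apply one rule to all rats and report both versions, since selection itself flatters performance.

- If entry alone starts a trial, some rats may make more passing visits, which get scored as withheld responses. Plot visit durations, and if there's a distinct peak of brief visits with almost no responses, exclude it using one cutoff regardless of stimulus or response, chosen before recalculating d′. Again report both versions, since some quick exits may be real reactions to the sound.

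- Some may still be learning, despite equal training. Fit each week separately, and if thresholds are falling, continue until they hold within about 2 dB across successive estimates.

- The script may be giving unstable crossings. Check that it excludes training and correction trials, handles rates of zero and one sensibly, and fits a curve on log depth with a lapse term. Bootstrap the thresholds, because shallow curves give very uncertain ones.

- The cages may differ acoustically. If thresholds group by cage, record the stimulus at head position, since echoes and background noise fill in the modulation troughs, and swap your best and worst rats.

Also compare like with like. Your range is about 12 dB against their 6 dB, but ranges grow with sample size, so standard deviations in dB are fairer.

If the spread survives all this, limit testing to a few hours in the dark phase for a week. Rats that remain poor deserve an ear examination and ABR, and if those are normal, I'd keep them as real individual variation.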